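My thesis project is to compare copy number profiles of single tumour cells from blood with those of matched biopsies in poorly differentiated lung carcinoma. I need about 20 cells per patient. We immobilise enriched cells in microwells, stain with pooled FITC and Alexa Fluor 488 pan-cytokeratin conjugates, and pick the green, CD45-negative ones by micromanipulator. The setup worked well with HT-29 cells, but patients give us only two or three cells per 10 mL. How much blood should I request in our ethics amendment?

You may already be capturing more cells than you can see, so check that before requesting more blood. HT-29 is rich in cytokeratin, whereas some lung tumours have very little. Pooling conjugates broadens isoform coverage but can still leave about nine in ten weak expressers invisible. Your profiles would then represent only the brightest minority.

Switch to two layers, so that each primary collects several fluorescent secondaries.

1. Obtain unlabelled mouse IgG1 clones CK3-6H5, AE1 and AE3, an Alexa Fluor 488 secondary specific for mouse IgG1, and the IgG2a CD45-PE clone 5B1. Avoid HI30, J33 and general anti-mouse secondaries, which would bring leukocytes into the green channel.
2. Immobilise, fix and permeabilise the cells. Do all staining at room temperature in PBS containing 1% BSA, 0.05% Tween 20 and Fc receptor block.
3. Add the cytokeratin primaries for 30 minutes, starting at 5 µg/mL, and wash three times.
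4. Add the secondary at 10 µg/mL, CD45-PE at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes.
5. Wash three more times, image, and identify DAPI-positive, cytokeratin-positive, CD45-negative cells.
6. Tune concentrations, exposures and thresholds on your faintest lung line, unspiked donor cells and a sample with the cytokeratin primaries omitted.
7. Spike roughly 10, 100 and 1,000 cells of each line in replicate. Calculate percentage recovery as 100 × detected / spiked, and confirm linearity.
8. If recovery is low, count cells before staining and run both stains on matched aliquots to separate faint cells from lost ones.

You might detect half to two thirds of dim cells, but that expectation rests on limited cell line evidence from one platform. Enrichment will still lose cells, and those with no cytokeratin will stay dark.

Finally, try the new stain on a few patient samples. The volume to request is 20 divided by the number of cells per mL that yield usable profiles.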